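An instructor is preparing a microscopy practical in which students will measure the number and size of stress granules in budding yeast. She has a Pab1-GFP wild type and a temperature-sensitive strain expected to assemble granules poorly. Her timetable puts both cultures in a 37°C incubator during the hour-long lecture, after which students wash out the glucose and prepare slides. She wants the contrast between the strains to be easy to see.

**1. Which part of the timetable most threatens the demonstration?**

The incubation during the lecture does. That much heat can leave wild type with few granules after glucose removal, so the two slides may look alike.

**2. What schedule should replace it?**

Keep the cultures in mid-log growth at 25°C until the lecture ends. Have students resuspend cells in glucose medium from a 37°C bath, hold them there for 10 minutes, and wash them into warm glucose-free medium. They should take pictures 10 minutes later, including fed and unwarmed samples of each strain. If the allele needs longer to lose function, she can try 33°C for the lecture hour.

**3. If wild type has few foci at rehearsal, should the class starve cells longer?**

No, she should make the warm step briefer or cooler. Granules can already be fading after half an hour without glucose. The schedule has not been widely tested, so she should rehearse until the starved-minus-fed difference in the percentage of cells with foci is similar in warmed and unwarmed wild type.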